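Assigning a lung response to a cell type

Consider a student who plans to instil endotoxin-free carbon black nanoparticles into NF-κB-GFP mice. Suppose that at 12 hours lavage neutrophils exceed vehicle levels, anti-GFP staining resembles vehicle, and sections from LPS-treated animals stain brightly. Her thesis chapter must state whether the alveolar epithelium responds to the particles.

These observations leave the epithelium a candidate. Reporter staining can be blank after a carbon nanoparticle exposure that, in wild-type mice, strongly induces chemokines in type II cells. The LPS sections show that the stain detects a response to LPS. They do not show that it detects every inflammatory response.

The student should isolate the cells and measure their transcripts. Lavaged, perfused lungs are digested with dispase for 45 minutes at room temperature, minced and filtered. Leukocytes are captured on anti-CD45 and anti-CD16/32 dishes, fibroblasts are removed by adherence, and the purity of the remaining cells is confirmed with pro-surfactant protein C. Macrophages purified from lavage provide a comparison.

Cxcl1, Cxcl5, Tnf and Il1b are then measured by qPCR. For each population:

ΔCt = target Ct − mean Ct of Actb and Hprt

Fold induction = 2^[−(exposed ΔCt − vehicle ΔCt)]

Induction identifies a responder, whereas attributing it to NF-κB takes direct evidence in those cells. If Cxcl1 and Cxcl5 rise in the type II fraction, the chapter should state that the epithelium responds by inducing chemokines.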